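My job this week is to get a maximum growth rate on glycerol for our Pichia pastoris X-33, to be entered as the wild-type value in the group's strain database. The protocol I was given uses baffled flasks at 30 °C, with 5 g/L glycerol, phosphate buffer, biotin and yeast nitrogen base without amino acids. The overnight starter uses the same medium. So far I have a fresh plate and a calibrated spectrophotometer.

As written, this could tell me how quickly X-33 makes histidine, when I want to know how quickly it can grow on glycerol. It is sold as wild type, but its His4 has glycine in place of the conserved cysteine 557. The flasks would turn cloudy and give a believable rate that is too low.

The essential change is to put sterile-filtered L-histidine into the overnight starter and the measurement flasks alike. I expect roughly 2.5 to 3 g/L of dry cells, needing 10–15 mg per gram, so 40 mg/L is borderline by the end. I will run triplicates at 0, 50 and 100 mg/L, with hourly readings, and take µ from the straight part of ln(OD) versus time. If 50 and 100 agree, I have my rate. Otherwise I will double again. The size of the penalty on glycerol is uncertain, and the unsupplemented flasks will reveal it.

That entry must read "X-33 with histidine". The wild-type entry needs Y-11430 (CBS7435), because no supplement undoes the 70-plus other mutations X-33 inherited from GS115.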